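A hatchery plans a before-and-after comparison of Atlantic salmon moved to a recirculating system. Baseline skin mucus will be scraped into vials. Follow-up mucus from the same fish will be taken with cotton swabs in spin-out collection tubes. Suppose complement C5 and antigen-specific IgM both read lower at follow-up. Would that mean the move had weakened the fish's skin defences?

A reading equals the true concentration times a recovery factor specific to the material, protein and assay. The follow-up/baseline ratio therefore contains that factor, and cotton lowers both readings, so the decline need not be biological.

Splitting one scraped sample holds concentration constant. Process portions with and without absorbent, and their ratio gives the factor. Repeat for each protein across several samples, accepting a single material only if both recover well.

Try medical wipes for IgM and gauze for C5, comparing gauze with wipes on the same fish, then use the chosen collection at both visits.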